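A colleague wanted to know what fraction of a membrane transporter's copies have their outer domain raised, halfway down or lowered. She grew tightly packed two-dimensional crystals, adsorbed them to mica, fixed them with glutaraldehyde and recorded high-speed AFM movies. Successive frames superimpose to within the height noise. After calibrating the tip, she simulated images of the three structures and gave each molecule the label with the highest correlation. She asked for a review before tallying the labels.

Her analysis is appropriate. Matching to static templates goes wrong when a molecule shifts or rocks between scan lines, because the fit then follows the ragged outline at the expense of the informative domain. That calls for a classifier and denoiser trained on images simulated with such motion. Her transporters, however, are locked in a fixed crystal, and their frames superimpose, so each image records a single pose, just as each template does. Training a network would address a distortion she does not have. She should keep her assignments and tally them.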